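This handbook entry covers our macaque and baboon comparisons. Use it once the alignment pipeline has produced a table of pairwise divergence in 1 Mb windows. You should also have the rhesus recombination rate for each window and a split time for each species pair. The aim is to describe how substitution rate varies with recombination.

Chromosome ends often combine heavy recombination with faster substitution, which can mask an opposite trend inside.

1. Plot divergence by position, because trimming only makes sense if the ends are fast.
2. Compute divergence–recombination covariances for the full length and the middle half, because the sign can flip. Move the cutoff to confirm stability.
3. Plot both against split time, because only substitution effects accumulate. An increasingly negative interior suggests, without establishing, more efficient purifying selection at higher recombination.
4. Check and report each chromosome both ways, because results elsewhere are mixed.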